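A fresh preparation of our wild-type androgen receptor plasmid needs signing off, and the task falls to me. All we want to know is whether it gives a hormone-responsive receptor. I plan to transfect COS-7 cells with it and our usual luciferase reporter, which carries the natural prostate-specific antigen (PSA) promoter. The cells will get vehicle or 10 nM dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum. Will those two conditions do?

I would think harder about this reporter if the job involved low doses. With wild-type receptor in COS-7 cells, it gives almost nothing at 1 nM DHT, even though the hormone binds tightly. Labs do not all see the same dose response, so a project at 1 nM would start with a comparison of reporters in our own hands.

My dose is 10 nM, though, which induces the PSA reporter strongly in this system. I also need only a yes or no, and I will be making no claim about sensitivity. A second reporter or a dilution series would add nothing to that decision.

I will transfect six wells from one mixture containing receptor, reporter and our Renilla control. Three will receive DHT, and three will receive the same amount of solvent. After 24 hours, I will divide firefly by Renilla and compare the treated mean with the vehicle mean. I am running the two conditions as planned, and I will release the plasmid if the induction is clear.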